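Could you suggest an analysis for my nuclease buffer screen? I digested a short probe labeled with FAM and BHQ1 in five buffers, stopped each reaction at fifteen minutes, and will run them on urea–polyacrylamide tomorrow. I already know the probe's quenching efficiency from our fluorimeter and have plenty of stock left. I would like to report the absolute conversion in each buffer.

Add two lanes tomorrow containing equal moles of intact and fully digested probe. Scan unstained, subtract background, and divide the digested band by the intact band to obtain f. Report conversion as product/(product + f × intact).

Leave your fluorimeter value and any FRET estimate out of this calculation, because either could make conversion look far too low. Most BHQ1 quenching can vanish during the run, and intact probe can exceed half the product's brightness. Chemical modification is suspected but unproven. Your two standards will show how much quenching survives.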